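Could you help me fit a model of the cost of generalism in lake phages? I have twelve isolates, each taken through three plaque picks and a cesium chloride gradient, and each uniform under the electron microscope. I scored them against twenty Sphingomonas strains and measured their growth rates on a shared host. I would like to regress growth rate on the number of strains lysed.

First establish that each data point represents one phage. Lookalike phages can stay together through that purification, so an apparent generalist could be two specialists. How often this happens is unknown.

Deeply sequence nuclease-treated particles from every assayed stock, assemble all clean reads de novo, and count complete genomes. Include stocks where one genome explains essentially all viral reads. Where several appear, screen fresh plaques by genome-specific PCR, then propagate, resequence and remeasure those carrying one marker. Report inseparable mixtures as stocks, and leave them out of the regression.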